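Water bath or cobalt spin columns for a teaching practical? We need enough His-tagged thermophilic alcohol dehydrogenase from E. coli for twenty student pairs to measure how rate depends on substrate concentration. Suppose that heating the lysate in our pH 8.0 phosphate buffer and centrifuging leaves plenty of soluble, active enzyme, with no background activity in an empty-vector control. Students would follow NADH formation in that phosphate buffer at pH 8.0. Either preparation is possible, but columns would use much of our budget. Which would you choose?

Use the water bath. Columns would be worth considering if the enzyme came out of solution in the assay mixture. Heat-enriched material prepared at neutral pH can largely precipitate in an acidic assay, as was noticed in passing with an archaeal reductase, for reasons still unknown. Unheated affinity purification gave a soluble preparation of that enzyme.

Your students will work in the very buffer and pH in which you recover the dehydrogenase soluble and active. Nothing gets acidified, so that concern does not apply, and your control shows that host enzymes are not supplying the signal.

Heat the lysate as usual, cool it, spin it hard and pool the clear supernatant so that every pair gets the same stock. Dilute it in the pH 8.0 buffer until the absorbance at 340 nm rises linearly for long enough to measure. Have the students vary the alcohol concentration at fixed enzyme and NAD concentrations, with a blank lacking alcohol. Save the column money and hand out the heated preparation.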